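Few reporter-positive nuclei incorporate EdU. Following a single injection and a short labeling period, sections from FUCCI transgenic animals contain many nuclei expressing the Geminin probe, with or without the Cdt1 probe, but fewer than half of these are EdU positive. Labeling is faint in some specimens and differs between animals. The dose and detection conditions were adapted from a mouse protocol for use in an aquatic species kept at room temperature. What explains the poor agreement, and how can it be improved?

The faint, variable signal points to underlabeling, since uptake and replication are slower at room temperature. Complete agreement is not expected, however, because Geminin also marks G2 and early mitosis, and double positives may not yet be replicating.

- Inject by weight, starting at 10 to 20 µg/g intraperitoneally for 3 to 4 hours at constant temperature. Add a tracer dye to reveal leakage, and compare a higher dose and longer exposure.
- Permeabilize with 0.5% Triton X-100 and use freshly prepared ascorbate in the click reaction.
- Include gut as an internal control. Weak gut labeling indicates poor delivery or detection, and a known positive slide distinguishes the two.

If labeling becomes bright but the fraction plateaus, check the negative nuclei for G2/M using DNA content and phospho-histone H3. In axolotl, double positives can also be in G2/M, though this may not hold in your line. Check with a pulse spanning G2 plus M, which should label those while G1/S cells stay blank.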